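# Choosing salt for DNA fluorescence lifetime assays in droplets

## A buffer that works in a cuvette can fail in droplets

When a fluorescence assay moves from a cuvette into water-in-oil droplets, salt can start to matter even though it made no difference before. A DNA hairpin labelled with fluorescein and the quencher dabcyl behaves this way in droplets carried by 10:1 perfluorodecalin oil/perfluorooctanol surfactant in a PDMS (silicone) chip. In a cuvette, its fluorescence decay is the same at low salt as at 150 mM NaCl. In droplets it depends on salt, and at low salt it departs from the cuvette decay.

A salt series in a cuvette therefore cannot tell you that a low-salt buffer is safe to carry over. Because lifetimes report on the dye's surroundings and its distance from the quencher, you could mistake an effect of the droplet format for your molecule's normal behaviour.

The likely cause is the water-oil interface, since tiny droplets have far more surface per volume than a cuvette sample. Material from the carrier, chip or tubing could instead be affecting the DNA or its dyes.

## Raise NaCl to 150 mM

At 150 mM NaCl, the distortion disappears. Droplet and cuvette decays match for both the hairpin and its annealed duplex, and equilibrated samples give unchanged decays along the channel.

Conditions that work are 1 µM labelled DNA in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Use this buffer in every aqueous inlet, because merging with a salt-free stream dilutes the salt. Salt can also change binding to DNA, so confirm that any binding partner still binds.

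## Other probes, other oils and low-salt assays

Whether the distortion and its remedy extend to other sequences, RNA, dyes, oils or surfactants isn't established. For a different system, or if you need less salt, split one equilibrated sample of the folded probe in your intended buffer between a cuvette and droplets, and record both decays on the same instrument. A difference in lifetimes or amplitudes beyond repeat scatter means the droplet format is affecting your assay.

If your assay needs low salt and the decays disagree, first try a surfactant designed to keep biomolecules off the interface. That remedy isn't established for this distortion, so repeat the comparison.

For this hairpin in cuvettes, low salt is fine. For droplets in this carrier, use 150 mM NaCl, and make that your starting point for similar labelled DNAs instead of carrying over a low-salt cuvette buffer.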